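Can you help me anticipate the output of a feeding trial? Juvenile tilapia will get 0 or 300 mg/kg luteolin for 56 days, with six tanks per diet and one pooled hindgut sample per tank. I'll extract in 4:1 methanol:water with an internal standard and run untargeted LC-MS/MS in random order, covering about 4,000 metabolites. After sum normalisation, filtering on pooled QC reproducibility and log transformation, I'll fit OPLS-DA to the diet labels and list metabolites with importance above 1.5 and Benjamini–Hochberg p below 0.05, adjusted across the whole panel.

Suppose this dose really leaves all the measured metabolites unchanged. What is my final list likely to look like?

OPLS-DA searches for the combination of metabolites that best separates the labels you give it. With 4,000 variables and twelve samples, it can nearly always find one, even in pure noise. Its importance scores are also relative, scaled so that their mean square is one, so some metabolites will exceed 1.5 whether or not diet does anything. You may well see a cleanly separated score plot and a few hundred high-scoring metabolites, although cross-validated Q² will usually be poor and a permutation test unremarkable.

That overfitting would contaminate your list if importance alone determined entry, or if you adjusted p-values only among the metabolites the model selected. Your correction covers the whole panel. Assuming ordinary per-metabolite tests on the six tanks per diet, roughly 200 metabolites will have raw p below 0.05, but the best would need about 0.0000125 to pass on its own. When nothing truly changes and the tests are reasonably calibrated, Benjamini–Hochberg holds the chance of getting any discoveries at about 5% or less. Requiring high importance as well can only remove entries. One pool per tank gives you the right unit of replication, and random run order keeps drift from systematically tracking diet.

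Your final list will most likely be empty. Roughly nineteen out of twenty such trials, or more, would return no metabolites, and the occasional exception would usually contain just one or a few false positives.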